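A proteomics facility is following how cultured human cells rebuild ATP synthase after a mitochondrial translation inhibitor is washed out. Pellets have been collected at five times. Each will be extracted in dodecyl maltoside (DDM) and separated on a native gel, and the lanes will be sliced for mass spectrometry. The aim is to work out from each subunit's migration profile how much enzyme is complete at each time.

A subunit's position in a gel reports the particle it travelled in, which need not be the particle it occupied in the cell.

Suppose a fraction A of the subunit ATP5A was in complete enzyme, and a fraction d of that enzyme breaks during separation. The observed assembled fraction is then A × (1 − d). A mass spectrometer cannot recover A any better than an antibody can, because the breakage precedes detection.

In conventional blue-native gels, Coomassie G-250 can raise d by separating F1 from Fo. The evidence is qualitative, and no correction factor is established. Since d may vary between time points, it need not cancel in ratios. Agreement between detergents cannot show that d is zero if every run contains dye. The dye must therefore go, and mixed detergent micelles must supply the negative charge. This is high-resolution clear-native PAGE.

1. Extract each pellet for 15 minutes on ice with 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Hold the DDM-to-protein ratio constant, titrating first from 1–2.5 g/g.
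2. Centrifuge at 16,000 × g for 20 minutes. Supplement the supernatant with 0.1 volume each of 50% glycerol and 0.1% Ponceau S.
3. Apply 5–10 µg to a 3–12% gel beneath a 3% stack.
4. Use Coomassie-free buffers near pH 7.0, with 50 mM bis-tris-HCl at the anode and 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM at the cathode.
5. Separate at 4°C and at most 15 mA, going from 100 V to 200 V after the stack. Retain the front, and slice the entire lane.
6. Estimate A, semi-quantitatively, as ATP5A signal near 610 kDa divided by ATP5A signal across all slices.

Verify the holoenzyme position with an ATP8 blot. Untreated cells should give little F1 near 390 kDa. If a split extract gives that peak only with Coomassie, suspect the dye.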